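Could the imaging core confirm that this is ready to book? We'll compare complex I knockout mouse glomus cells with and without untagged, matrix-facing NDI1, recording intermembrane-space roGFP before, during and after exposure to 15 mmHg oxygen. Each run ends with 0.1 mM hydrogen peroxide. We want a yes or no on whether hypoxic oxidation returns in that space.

Your design watches a familiar location after installing a foreign enzyme. Such an enzyme can reproduce a signal from a new source, which misleads whenever the signal's return is taken as proof of its origin. NDI1 does turn the normal hypoxic fall in matrix reactive oxygen species into a rise, and peroxide from there probably reaches the intermembrane space. A claim of native signalling would therefore need a matrix probe.

You ask only whether intermembrane oxidation returns, however, and the answer is the same wherever the oxidant is made. Your probe is in the right place, so book the sessions as planned. Subtract background, calculate F400/F484, and compare baseline with the value just before reoxygenation. A reversible rise with NDI1, against little change in the knockout, is your yes.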